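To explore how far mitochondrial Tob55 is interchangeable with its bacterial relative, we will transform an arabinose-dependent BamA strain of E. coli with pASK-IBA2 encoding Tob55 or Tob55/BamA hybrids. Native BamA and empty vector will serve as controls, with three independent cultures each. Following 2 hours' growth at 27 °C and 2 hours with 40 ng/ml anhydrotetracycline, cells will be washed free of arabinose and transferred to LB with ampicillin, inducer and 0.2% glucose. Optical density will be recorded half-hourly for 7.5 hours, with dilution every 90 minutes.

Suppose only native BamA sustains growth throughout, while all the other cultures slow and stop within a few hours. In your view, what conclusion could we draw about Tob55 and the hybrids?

If I picture one of these cells, it spends two hours making the new protein while its own BamA is still available to insert it. After the wash, it keeps dividing, roughly halving its inherited BamA each generation. Regular dilution keeps it out of stationary phase, and glucose represses the arabinose promoter without shutting off the tet promoter. It should therefore reach a real shortage of BamA, as the empty-vector arrest confirms.

I wonder whether a foreign barrel could poison its envelope and conceal a rescue. That would require every functional construct to be toxic enough to stop growth. Native BamA shows that the induction conditions are tolerable, though it cannot clear the foreign proteins. Strong toxicity should make cultures falter before the empty vector, whereas similar timing would favour simple depletion. Inducing with arabinose retained would check this.

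I also cannot tell from growth whether the proteins reach the outer membrane and fold, which would need fractionation and a folding assay.

I would conclude that neither Tob55 nor any tested hybrid replaces BamA under these conditions. I would leave open whether they fail in expression, assembly, binding the Bam lipoproteins or handling bacterial substrates.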